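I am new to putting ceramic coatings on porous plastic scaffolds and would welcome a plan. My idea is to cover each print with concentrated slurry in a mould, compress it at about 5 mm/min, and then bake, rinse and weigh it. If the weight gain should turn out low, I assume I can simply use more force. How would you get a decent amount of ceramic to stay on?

Raise the speed first. Hands-on experience is that a stroke as slow as yours leaves scant ceramic even when it reaches the intended force, and pushing the force past yield will deform the scaffold.

Crush a spare to find its yield point and fix your target below that. Drive the piston straight to the target at 100–200 mm/min, rehearsing on a spare to catch overshoot. Leave the packed powder around the scaffold while you heat it just above the polymer's melting peak. Once it is cool, sonicate it in water for 30 minutes, dry it, and divide the gain in mass by the final mass.

For polylactic acid with 400 µm pores and 60% w/w calcium carbonate finer than 30 µm, in a draining mould, heat at 155 °C for 45 minutes. Expect uptake to top out at roughly 6–8% from about 100 mm/min. With a very different setup, compare 5, 100 and 200 mm/min at equal force to locate your own plateau. Otherwise, set 150 mm/min and keep the force below yield.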